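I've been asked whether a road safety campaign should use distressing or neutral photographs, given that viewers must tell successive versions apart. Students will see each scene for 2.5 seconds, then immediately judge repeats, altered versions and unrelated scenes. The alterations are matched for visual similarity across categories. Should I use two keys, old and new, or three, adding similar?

Anyone would ask whether one set's alterations are easier to see, but those are matched. What bothers me is that a right answer can be reached without the ability I'm measuring. When a score responds to a second trait, whichever group has more of that trait gets undeserved credit. In super-resolution microscopy, a protein probably seems to track a membrane marker better just by becoming more plentiful, because its image is less noisy.

My second trait is forgettability. If neutral originals come to mind less readily, their altered versions will be correctly rejected, and I could recommend the photographs that leave the weaker impression.

So I'll use three keys. "New" can mean either that someone noticed a change or that they never retrieved the original, and indices built on "new" and "similar" can put emotional and neutral scenes in opposite orders. Everyone will get the same definition of "similar": resembling a studied picture. For each person and category, I'll score the proportion of altered scenes called similar, minus the proportion of unrelated scenes called similar.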